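The expansin assay is meant to show whether this wall-loosening protein helps an enzyme work on cellulose. At the enzyme's best pH the help can vanish, though it appears on either side. Possibly the enzyme manages its own loosening there.

My other reading concerns certain mouse gut T cells, which make almost no IFN-γ on standard stimulation, but produce this immune signal after priming with IL-23. Both default tests leave out the circumstance in which the property counts.

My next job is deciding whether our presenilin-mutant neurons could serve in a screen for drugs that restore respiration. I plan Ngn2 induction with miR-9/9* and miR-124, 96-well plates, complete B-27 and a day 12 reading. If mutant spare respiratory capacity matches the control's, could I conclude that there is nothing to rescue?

I too would be trusting a negative from one easy setting, where a weak component may never become limiting. My supplement is the comfortable pH, and oxidative stress is probably the missing primer. I could discard a usable model.

Antioxidant-rich medium can conceal these mutants' reduced spare capacity. I'll make 2% B-27 minus antioxidants the primary condition for all lines from day 5. Since findings differ between labs, I'll check against complete-medium wells. With the microRNAs, a deficit may show by day 12, whereas Ngn2 alone may need until day 20. I'll read both days before judging the model.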